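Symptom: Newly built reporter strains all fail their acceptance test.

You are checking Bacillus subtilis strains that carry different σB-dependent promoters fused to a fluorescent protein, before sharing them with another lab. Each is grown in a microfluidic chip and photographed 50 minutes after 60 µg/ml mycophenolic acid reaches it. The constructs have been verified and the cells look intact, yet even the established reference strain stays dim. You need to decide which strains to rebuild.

Likely cause: The photograph precedes most of the response. This drug acts indirectly, by draining guanine nucleotides, and its signal takes around 190 minutes to become half-maximal before settling at a high level. A 50-minute test assumes the speed of 40 µM CCCP, whose short-lived response is halfway up in some 20 minutes.

Remedy: Rebuild nothing yet. Record the reference strain at ten-minute intervals for ten hours or longer after drug arrival. Compute (mean − baseline)/(maximum − baseline), and move the acceptance test to a flat stretch where this remains above roughly 0.9. Expect something like 6–8 hours, although that is only an extrapolation. Retest every strain, checking that its own trace has levelled off, and grade it on four to six averaged frames minus baseline.

Verification: DMSO-treated and ΔrsbP cells should show little induction. If YtvA is intact, add an imaging-only lane, since blue light can activate σB. The quoted times come from a single setup, so remeasure them whenever the chip or dose changes.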